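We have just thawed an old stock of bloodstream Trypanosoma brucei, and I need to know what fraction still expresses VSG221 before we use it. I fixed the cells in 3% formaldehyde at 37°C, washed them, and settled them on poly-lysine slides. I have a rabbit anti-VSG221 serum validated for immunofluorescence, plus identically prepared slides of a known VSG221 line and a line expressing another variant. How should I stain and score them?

Set your positive threshold from the two control lines before looking at the thawed stock, since that decision governs the fraction you report. Block all the slides in BSA, apply the antiserum without detergent, wash, and add fluorescent secondary antibody and DAPI. Choose an exposure that separates the controls without saturating the positive one, and keep it throughout.

The slides you already have are suitable. Fixation at 37°C becomes a problem for targets lying under the variant surface glycoprotein (VSG), such as ISG-70, probably because the cross-linked coat shuts antibodies out. For those targets you would cool and wash the cells and fix them on ice. Your antigen is the coat itself, which stains after either warm or cold fixation, so there is no reason to start again.

Pick fields by phase contrast or DAPI so that brightness does not bias your choice. Score a few hundred intact cells, divide the positives by the total, and give a binomial confidence interval. Provided the controls behave, count unstained cells as lacking a VSG221 coat.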